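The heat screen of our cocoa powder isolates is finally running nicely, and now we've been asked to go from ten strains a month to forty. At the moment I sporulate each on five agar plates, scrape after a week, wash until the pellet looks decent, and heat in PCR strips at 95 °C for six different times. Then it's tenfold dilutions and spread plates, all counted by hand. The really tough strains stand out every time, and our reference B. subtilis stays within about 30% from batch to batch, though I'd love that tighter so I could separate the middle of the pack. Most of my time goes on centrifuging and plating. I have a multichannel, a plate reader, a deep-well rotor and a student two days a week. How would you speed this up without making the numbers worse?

I'd move to a two-stage screen in 96-well format, putting all forty through a short assay and saving full curves for the tough or borderline strains. Your 30% between batches is respectable for spores, so the method is sound.

Plating is the biggest saving. Make dilutions with the multichannel, 20 µL into 180 µL with fresh tips at each step, and spot 10 µL in triplicate onto well-dried square plates. Count spots with roughly 3 to 30 colonies, incubating overnight at about 30 °C to limit spreading. Spots are less sensitive, so keep 100 µL spread plates for the last time point and for swarmers. Photograph the plates so counting can wait.

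For spores, try one or two plates per strain, since PCR strips need very little. Keep the medium and week of incubation unchanged, because both affect resistance. Scrape into a sealed deep-well block and give everything three cold water washes, about 15 minutes at 3,000 to 4,000 g if the block and rotor allow. Stick to that number, because plate-grown spores tend to survive wet heat better when less thoroughly cleaned, so washing by eye may be adding to your scatter. Check by phase contrast, noting preparations that remain full of debris, and use 80 °C for 10 minutes before the starting count to remove vegetative cells. Leave empty wells between strains to limit cross-contamination.

Screen at time zero and two heating times chosen from your existing curves. Two batches of twenty a month, each including the reference, should be manageable, with the student pouring plates, harvesting and counting. Use the plate reader to match starting ODs. Regrowth times could replace plating for a crude tough-or-not screen, but heat injury lengthens lag and would blur your middle group.

Separating that group takes independent spore batches more than extra time points. With a 30% standard deviation, three batches give a standard error of about 17%, enough for roughly twofold differences. Clean those batches to a similar purity under the microscope, so that a dirtier preparation doesn't pass for a tougher strain. Do that only where the ranking changes a decision, and report the rest in bands.

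Before switching, run ten known strains both ways. If they disagree beyond your usual scatter, restore the old washing first, then the plating, to find the step responsible.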